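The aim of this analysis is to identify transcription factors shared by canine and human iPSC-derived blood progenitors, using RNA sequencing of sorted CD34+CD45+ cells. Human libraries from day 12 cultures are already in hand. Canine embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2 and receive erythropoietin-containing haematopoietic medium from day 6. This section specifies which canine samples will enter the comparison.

Use day 7 canine sorts, with days 6 and 8 as brackets. The target cells arise around the medium change and can disappear by day 9, so day 12 material, although abundant, would be increasingly erythroid and confound species with maturation. Because evidence for this window is limited, first stain daily on days 5–9 and select the day that maximises viable count multiplied by double-positive fraction. Pair samples across species by stage and colony potential. Label the canine cells primitive-like, and meet RNA input requirements by pooling more wells from that day.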